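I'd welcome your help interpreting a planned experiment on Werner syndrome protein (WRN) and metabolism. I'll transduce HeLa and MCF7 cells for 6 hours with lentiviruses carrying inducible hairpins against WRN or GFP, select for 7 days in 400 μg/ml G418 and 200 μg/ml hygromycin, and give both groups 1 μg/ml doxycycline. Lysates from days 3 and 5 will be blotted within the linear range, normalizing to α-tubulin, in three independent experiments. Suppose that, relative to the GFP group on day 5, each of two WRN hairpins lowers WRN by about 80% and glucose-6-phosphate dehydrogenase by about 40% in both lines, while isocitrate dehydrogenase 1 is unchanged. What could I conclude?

The first thing to weigh is whether the silencing procedure could lower glucose-6-phosphate dehydrogenase (G6PD) by itself. Lentiviral transduction and antibiotic selection stress cells, doxycycline at this dose can affect mitochondrial translation and metabolism, and hairpin expression can compete with endogenous microRNA processing. To explain your result, though, these would have to act more strongly in the WRN groups than in the control. Your GFP cells undergo the same transduction and selection, receive the same doxycycline and also express a hairpin, so those effects are already in the baseline against which the 40% fall is measured.

The GFP control cannot account for an off-target effect of a particular hairpin sequence, but your second hairpin addresses that. Two different sequences are unlikely to lower the same enzyme by a similar amount by accident, and agreement between HeLa and MCF7 argues against a peculiarity of one line. Unchanged isocitrate dehydrogenase 1 adds reassurance, because a general loss of enzyme protein or a shift in your tubulin reference should have moved its normalized signal too. A 40% decrease is also well within what blots in the linear range can resolve when it recurs across three independent experiments.

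The silencing method is therefore not a credible explanation. The measurement concerns protein abundance, and it leaves open whether WRN acts directly or through downstream changes in the cell. The day 3 samples will help show how closely the enzyme follows the loss of WRN.

You could conclude that depleting WRN by about 80% lowers G6PD protein to about 60% of control by day 5 in both HeLa and MCF7 cells, with no detectable effect on isocitrate dehydrogenase 1. Under these culture conditions, WRN is needed to maintain normal G6PD levels.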